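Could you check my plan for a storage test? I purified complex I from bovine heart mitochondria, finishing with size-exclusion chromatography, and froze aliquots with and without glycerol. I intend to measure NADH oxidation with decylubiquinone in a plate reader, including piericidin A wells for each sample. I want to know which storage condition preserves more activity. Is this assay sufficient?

These absorbance slopes arise from every enzyme in the well that oxidizes NADH. In organisms such as Yarrowia, that can include co-purified NDH2, an alternative dehydrogenase whose piericidin-insensitive activity makes dead complex I look active. Such preparations need deamino-NADH, which NDH2 essentially cannot use.

Your enzyme comes from cattle, and mammals lack NDH2, so go ahead with NADH. Load equal amounts of protein, fit the linear decline in A340 minus A380, and subtract each sample's piericidin rate. Compare the resulting inhibitor-sensitive activities across replicate aliquots to choose your storage condition.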